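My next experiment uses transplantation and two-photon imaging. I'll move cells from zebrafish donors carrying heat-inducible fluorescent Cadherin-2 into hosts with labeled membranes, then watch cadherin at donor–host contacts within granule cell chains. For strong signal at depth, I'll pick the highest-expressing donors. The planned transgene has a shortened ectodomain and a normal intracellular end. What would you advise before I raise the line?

Rebuild the transgene first. Strong expression of that tail-bearing form blocks chain entry, so you would lose the very contacts you want. Take out EC2–EC4 and substitute mCherry for the tail. Do both, because nobody has established that one is enough. This protein permits migration in bright cells and co-precipitates with tagged full-length Cadherin-2 from cultured cells. In pilot transplants, induce it near migration onset and compare bright donor cells with adjacent host cells for departure, chain membership and direction. Normal speed alone proves nothing about tolerance. Raise the line if they travel alike.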